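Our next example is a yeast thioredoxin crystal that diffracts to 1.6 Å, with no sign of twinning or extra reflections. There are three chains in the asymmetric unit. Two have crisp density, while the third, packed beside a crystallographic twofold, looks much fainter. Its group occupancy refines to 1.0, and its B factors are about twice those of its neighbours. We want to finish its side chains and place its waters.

A hurried model might give this chain fractional occupancy, treating faint density near a twofold as evidence of two alternative orientations. Think about what that would require. When a molecule overlaps its own symmetry mate, both cannot be present together, so its occupancy cannot exceed one-half. At a value such as one-third, you would see two weak images on top of each other, and it could be worth separating them in an artificial tripled cell for rebuilding.

But our occupancy is 1.0. This chain and its mate are present together throughout the crystal, so they must occupy different space. The high B factors explain the faintness, because the same electrons are spread more widely.

We therefore stay in the measured cell and build normally. Keep the chain fully occupied, lower the contour somewhat, and fit common rotamers where the density supports them. Refine B factors, perhaps with a TLS group for each chain. Add waters at convincing difference peaks with good hydrogen bonds, expecting fewer around this chain, and finish by checking clashes, geometry and R-free.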